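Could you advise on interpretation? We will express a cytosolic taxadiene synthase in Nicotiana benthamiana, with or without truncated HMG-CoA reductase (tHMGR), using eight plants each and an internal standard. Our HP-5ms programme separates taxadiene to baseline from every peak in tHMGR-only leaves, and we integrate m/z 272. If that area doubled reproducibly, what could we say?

Crediting a peak to one compound can mislead when the treatment also boosts its neighbours. In this plant HMGR, especially tHMGR, raises a native compound that shares m/z 272, 257, 122 and 107 with taxadiene and can mimic a gain. It is recognised by its extra ions, 218, 203, 175 and 147, and by appearing without the synthase.

To inflate your result, though, it must fall inside the peak you integrate, and your programme already separates taxadiene from everything in tHMGR-only leaves. Go ahead as planned. Normalise to the internal standard and leaf mass, compare the groups, and report a doubling as twice the taxadiene with this synthase.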